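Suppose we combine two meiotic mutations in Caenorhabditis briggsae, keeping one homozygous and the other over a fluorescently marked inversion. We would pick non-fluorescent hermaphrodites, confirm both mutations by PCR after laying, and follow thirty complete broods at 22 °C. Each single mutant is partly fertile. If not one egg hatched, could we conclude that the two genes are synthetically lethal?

Best answer: Thirty broods would represent only one route to the genotype. Whatever comes with that route is confounded with the mutations, and a balancer used in the parents can't be assumed harmless just because the offspring lack it. Your PCR would establish the alleles without testing the influence of the inversion stock, so you could mistake a partial defect for an absolute one.

I don't know that this happens in C. briggsae. It does in C. elegans mus-81; him-6 and slx-1; him-6, which give no viable progeny from nT1-balanced parents and about 15–20% from hT2-balanced parents. The cause is unknown, the evidence is narrow, and other zeros may be real.

You could report that no eggs hatched from homozygotes derived from that stock, naming the inversion as a possible contributor. To go further, rebuild with a different balancer, preferably over the other locus, or genotype the offspring of unbalanced double heterozygotes. Complete lethality should give zero again. If larvae appear, try to propagate them, verify their genotype and test a second allele. Then report both routes, favouring the one that those checks support.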